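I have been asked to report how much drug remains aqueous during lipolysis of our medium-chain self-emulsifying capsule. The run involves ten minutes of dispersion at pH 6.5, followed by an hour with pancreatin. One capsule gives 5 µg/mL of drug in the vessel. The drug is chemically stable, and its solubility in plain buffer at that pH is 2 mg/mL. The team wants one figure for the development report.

Most people would simply assay the 60-minute supernatant. Could that hide a dip? With a poorly soluble drug loaded near saturation, early digestion can push drug into dense oil and precipitate before it partly returns. I would then sample just before enzyme and about 5 minutes after. Here, though, buffer alone can dissolve 400 times the amount present, so the drug does not depend on the lipid to stay dissolved. I will take the usual endpoint, inhibit lipase, centrifuge and report the aqueous concentration as a percentage of the total.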